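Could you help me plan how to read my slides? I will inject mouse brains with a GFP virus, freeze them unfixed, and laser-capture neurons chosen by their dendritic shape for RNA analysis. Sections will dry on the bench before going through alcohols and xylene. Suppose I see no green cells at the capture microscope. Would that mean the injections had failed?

Blaming the injections could make you discard well-labeled brains. Soluble GFP becomes undetectable in fresh-frozen mouse brain sections that are air-dried and taken through ethanol and xylene. Judge expression in a paraformaldehyde-perfused animal, and troubleshoot expression and imaging if that tissue is dark too.

Since you select by shape, you need a fluorophore fused directly to a transmembrane protein. Both eNpHR3.0-YFP and ChR2-YFP still outline dentate granule cell somata and dendrites after this processing. Pilot one in your neurons, labeling sparsely enough to tell their dendrites apart.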